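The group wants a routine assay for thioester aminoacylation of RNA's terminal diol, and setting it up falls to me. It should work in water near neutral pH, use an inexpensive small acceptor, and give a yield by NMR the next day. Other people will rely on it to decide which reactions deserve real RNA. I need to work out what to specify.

The costliest error would be a false negative, because nobody would follow it up. Specifying a 5′-nucleotide invites exactly that. With alanine ethyl thioester at pH 6.5, AMP, ADP and ATP are all poor acceptors, although RNA's own terminus is a good one. Bare nucleosides react well too, and overwhelmingly at the diol.

So the recipe will read: 20 mM unprotected nucleoside, or 2 mM for guanosine, with 200 mM thioester in 0.5–1 M MES, pH 6.5, for 18–24 hours at room temperature. I'll warn users that N-acyl thioesters won't react.

What one lab finds on this point, another doesn't always find. Our first run will therefore put adenosine, 5′-AMP and a short duplex side by side at a checked pH, comparing yields and sites. Anyone introducing another thioester, another pH, magnesium or ice should redo that comparison. Follow-up RNA must be paired, since single strands also collect esters at internal hydroxyls.

I'm specifying the nucleoside with duplex confirmation, and the duplex alone wherever adenosine clearly misrepresents it or reacts noticeably at the 5′ position.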